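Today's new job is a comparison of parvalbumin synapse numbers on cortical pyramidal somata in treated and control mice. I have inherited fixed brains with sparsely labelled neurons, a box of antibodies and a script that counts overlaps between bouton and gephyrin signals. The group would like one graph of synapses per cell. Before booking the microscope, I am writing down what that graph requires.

A quick run of the script could report synapse loss when the treatment had only lowered gephyrin. Even normally, something like 20–35% of inhibitory synapses on these somata show none, and the positive boutons are nearly twice as large. I would be comparing selected subsets.

My panel therefore needs the fill, parvalbumin, VGAT and GABA-A receptor α1, plus gephyrin as a fifth channel. With gephyrin switched off, I will find all parvalbumin/VGAT boutons touching each soma, varying the size cutoff to see what it excludes. To reject bystanders, I will require α1 between bouton and soma, choosing the distance limit against shifted-channel controls. Only then will I score gephyrin through every plane.

The graph becomes three, showing appositions, receptor-confirmed synapses and the gephyrin-positive fraction, by cell and animal. Nearby dendritic gephyrin will tell me whether the stain worked at that depth. The evidence is thin and not all labs agree, so I want serial electron microscopy on some negative contacts before I call any number absolute.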